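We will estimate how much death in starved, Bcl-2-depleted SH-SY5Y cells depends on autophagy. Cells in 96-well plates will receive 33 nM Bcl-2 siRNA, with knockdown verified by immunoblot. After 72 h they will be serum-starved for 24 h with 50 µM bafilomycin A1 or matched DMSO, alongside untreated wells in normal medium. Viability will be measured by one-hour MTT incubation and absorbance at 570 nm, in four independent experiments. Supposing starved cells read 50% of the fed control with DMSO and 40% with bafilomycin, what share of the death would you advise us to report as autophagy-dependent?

Bafilomycin A1 inhibits the vacuolar H⁺-ATPase, preventing lysosomal acidification and thus the degradation step of autophagy. In cultured cells, roughly 10–100 nM is usually sufficient. The proposed 50 µM is 500 times the top of that range. At such concentrations, bafilomycin can also inhibit P-type ATPases and disrupt mitochondria, and a 24 h exposure is likely to be toxic in its own right. MTT measures cellular reducing activity, so both drug-induced death and metabolic impairment will lower the signal.

The estimate relies on rescue: if autophagy kills the cells, blocking it should raise viability. Here the signal loss instead grows from 50% to 60%, giving a nominal share of −20%. This cannot be read as zero dependence, or as evidence that autophagy is protective, because drug toxicity could conceal a substantial rescue. Matched DMSO controls only for the solvent, and four experiments would reproduce the same ambiguity.

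No share should be reported from these data. First check whether 50 µM is a unit error for 50 nM. Then titrate in the nanomolar range to the lowest dose that blocks flux, judged by LC3-II and p62 accumulation, and include fed cells given bafilomycin to measure its toxicity. Measure death directly, for example by propidium iodide uptake, and confirm any rescue with ATG5 or ATG7 knockdown before attributing a fraction to autophagy.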